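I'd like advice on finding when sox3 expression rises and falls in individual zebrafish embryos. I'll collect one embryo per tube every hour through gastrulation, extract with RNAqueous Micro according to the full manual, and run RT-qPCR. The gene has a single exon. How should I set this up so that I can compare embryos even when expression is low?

Switch to RNeasy Plus Micro. Its gDNA Eliminator column leaves hardly any genomic DNA from single embryos, whereas RNAqueous leaves DNA despite its DNase, and your assay would read that as sox3 expression. If you keep RNAqueous, add a Heat&Run digest to remove most of it.

Then run 2 ng of RNA without reverse transcription for elfa and loopern4, a multicopy repeat that exposes traces elfa misses. Include water and a genomic DNA control that must amplify. Digest and retest samples with any elfa or strong loopern4 signal, and build your time course from those that pass.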